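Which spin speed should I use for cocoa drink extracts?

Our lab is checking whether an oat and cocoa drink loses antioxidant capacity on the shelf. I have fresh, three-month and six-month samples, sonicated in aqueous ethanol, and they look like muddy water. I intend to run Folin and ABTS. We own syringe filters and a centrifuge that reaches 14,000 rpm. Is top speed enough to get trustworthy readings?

Your bigger decision is when to take the solids out. I would leave them in for the reaction and filter on the way to the cuvette.

Sonication does not necessarily free everything from fine particles. What remains can probably still react, unless you have already thrown it away. With cloudy juices, early removal can lower Folin values by something like a fifth to a third, and fast spinning can be at least as costly as filtering. Storage might change the share on the particles, giving you an apparent decline that no constant multiplier would fix.

Start by swirling each extract back into suspension whenever you dilute or sample it. Add the reagents to that muddy aliquot and incubate for the full time. Then push the mixture through a 0.22 μm Nylon 66 filter and read without delay, at 760 nm for Folin and your normal wavelength for ABTS. Filtering can be slow, so space out the starts. Handle calibrants and reagent blanks exactly like samples. Your Folin result in gallic acid equivalents is (blank-corrected absorbance − intercept) / slope, multiplied by the dilution factor.

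The evidence behind this is slim, and cocoa may behave differently. Read reacted standards both filtered and unfiltered, since ABTS dye caught on nylon would look like antioxidant activity. Include a filtered sample without colour reagent to account for the brown background, and make sure two dilutions give the same answer. Then divide fresh and six-month extracts between the two orders and work out 100 × (1 − result with early clearing / result with late clearing). Recovering a soluble spike cannot replace this check.

Should that percentage be trivial, clearing first is fine. It also suits a question about dissolved compounds alone, and HPLC requires it. Bear in mind that any signal you gain may include reductants other than phenolics.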